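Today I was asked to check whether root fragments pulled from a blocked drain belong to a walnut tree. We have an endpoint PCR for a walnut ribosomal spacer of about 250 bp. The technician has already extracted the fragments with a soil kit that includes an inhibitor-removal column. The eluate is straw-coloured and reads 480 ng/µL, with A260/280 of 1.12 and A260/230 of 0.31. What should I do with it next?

I will amplify it before replacing it. Rejecting it on ratios would confuse ultraviolet absorbance with inhibition. After inhibitor removal and dilution, the remaining compounds may leave Taq unaffected, and a short, multicopy target needs little DNA. Dividing 480 by 20 gives a 24-fold dilution, which should leave enough even though the reading is probably inflated. I will run 2 µL in 25 µL beside positive and no-template controls. If it fails, I will vary the template and spike it with amplifiable DNA. I am extrapolating from limited experience with coffee roots, so the gel decides.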